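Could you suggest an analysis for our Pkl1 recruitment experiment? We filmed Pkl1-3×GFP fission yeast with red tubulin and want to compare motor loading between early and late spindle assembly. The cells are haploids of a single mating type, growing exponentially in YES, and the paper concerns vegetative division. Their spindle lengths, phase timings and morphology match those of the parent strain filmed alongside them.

Go ahead with ordinary intensity measurements. This fusion becomes misleading when healthy mitosis is taken as proof that it works in meiosis I, and mating medium can expose milder trouble. Your cells are dividing mitotically in rich medium, where they already match their parent.

Align the movies at assembly onset and choose early and late frames by a fixed rule. Make sum projections, integrate background-subtracted line scans along each spindle, and correct for bleaching. Divide GFP by tubulin, then report the paired change per cell with a confidence interval.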